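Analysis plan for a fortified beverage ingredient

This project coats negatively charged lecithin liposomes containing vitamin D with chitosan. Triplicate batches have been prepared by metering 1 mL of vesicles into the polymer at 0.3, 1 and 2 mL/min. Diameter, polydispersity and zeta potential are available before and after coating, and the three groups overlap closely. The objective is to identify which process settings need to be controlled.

We will add replicated four-second and single-shot additions into vigorously stirred excess chitosan before classifying feed rate. The existing groups may be equally aggregated, probably because vesicles already made positive bind negative newcomers. Rate will be declared unimportant only if the fastest addition also fails to lower diameter and polydispersity. Any benefit must be measured, since it is unestablished for chitosan. If aggregation remains, we will test chitosan concentrations on either side of the current one, with other settings fixed, because too little promotes clumping and too much can broaden the distribution.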